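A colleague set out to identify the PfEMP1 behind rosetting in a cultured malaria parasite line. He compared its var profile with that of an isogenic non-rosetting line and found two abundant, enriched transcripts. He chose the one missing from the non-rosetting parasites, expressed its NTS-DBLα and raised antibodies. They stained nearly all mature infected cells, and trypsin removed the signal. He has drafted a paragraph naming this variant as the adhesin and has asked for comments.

The draft establishes surface display but leaves function untested. A passenger displayed beside the adhesin would be enriched with it and could give all these observations. Restore the discarded candidate, even though non-rosetting parasites transcribe a little of it. Make its NTS-DBLα and antibodies now, then compare both variants for erythrocyte binding and rosette disruption, with negative controls. Name the adhesin only when those results agree with staining. Co-display rests on very few cultured lines, so check it by cross-adsorption and two-color staining before claiming it here.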